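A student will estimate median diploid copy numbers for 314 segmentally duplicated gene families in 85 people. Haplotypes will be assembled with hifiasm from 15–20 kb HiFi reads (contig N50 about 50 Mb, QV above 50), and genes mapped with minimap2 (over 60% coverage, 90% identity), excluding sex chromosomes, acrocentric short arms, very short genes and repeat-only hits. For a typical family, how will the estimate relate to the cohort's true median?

For a typical family, the estimate should equal the cohort's true median or lie very close to it, with little systematic bias.

The main question is whether the assembler could collapse near-identical copies or introduce false ones often enough to move the median. Collapse is most likely when copies are virtually identical over stretches longer than the reads. Most segmental duplications contain enough distinguishing variants for accurate 15–20 kb reads to separate them. Even copies that are 99.9% identical differ at roughly 15 to 20 positions per read length. The contig N50 of about 50 Mb and QV above 50 are consistent with good assemblies, although neither verifies every individual locus. The acrocentric short arms, which are among the hardest regions to assemble, have been excluded.

The median adds further protection. Among 85 people it is the 43rd ranked value, so occasional missing or extra copies will usually leave it unchanged, or shift it to a neighbouring value. A substantial bias would require errors in the same direction in a large share of the cohort. That may happen in a few long, highly homogeneous tandem arrays, but it is unlikely for the typical family among 314.

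Summing each person's two haplotype counts and taking the median should therefore give a reliable diploid copy number for copies meeting the stated coverage and identity thresholds.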